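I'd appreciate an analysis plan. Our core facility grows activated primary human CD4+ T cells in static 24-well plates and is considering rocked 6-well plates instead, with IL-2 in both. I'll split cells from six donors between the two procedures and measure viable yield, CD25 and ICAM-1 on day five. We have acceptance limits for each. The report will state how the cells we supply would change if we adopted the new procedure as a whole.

A hurried analysis might treat dimmer staining in the rocked arm as an artifact and adjust it away, hiding a change your users would actually receive. Your direct comparison is the right one.

Rocked CD4+ T cells can show lower CD25 and ICAM-1 even with IL-2, although results vary among labs. That becomes a problem when a difference is attributed specifically to lost cell contact, and anyone making that claim should first check both markers in identical static and rocked plates. You want the overall effect of switching procedures. Motion, well size and any change in cell state all belong in that effect, so two arms are enough.

1. Write down your acceptance limits before starting, including how much change in each marker users can tolerate.
2. Activate each donor's cells together, and divide them between the procedures.
3. Run each procedure exactly as the facility would, with its own plates, volumes and feeding.
4. On day five, count viable cells and divide by the number seeded, so that the two formats are comparable.
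5. Stain each donor's pair together and acquire them with the same cytometer settings. Record intensity across all live cells and percent positive for both markers.
6. For fold expansion and each marker's intensity, calculate log2(new procedure / current procedure) within each donor.
7. Average the six values and calculate a 95% confidence interval. Raise 2 to the power of the mean and of each bound to express them as fold changes, and plot the individual donors alongside.

Present these figures as the effect of changing procedure. Adopt the rocked plates if yield and both markers meet your limits, and otherwise keep the static ones.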